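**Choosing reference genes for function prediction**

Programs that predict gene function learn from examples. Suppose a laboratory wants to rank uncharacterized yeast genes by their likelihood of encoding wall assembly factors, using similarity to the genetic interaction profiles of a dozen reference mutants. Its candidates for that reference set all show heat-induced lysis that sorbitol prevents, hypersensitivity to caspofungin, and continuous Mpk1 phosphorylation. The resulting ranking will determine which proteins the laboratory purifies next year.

The natural first move is to accept every candidate as a wall mutant. Yet cells that cannot release glycerol meet the same criteria, because their high internal pressure strains even a fortified wall. Including them can teach the program to rank glycerol regulators as assembly factors.

Validate the examples before training. Bring washed, exponentially growing cells to an A600 of about 0.7 in water, add Zymolyase 20T to 150 µg/ml, and divide successive readings by the first. Run wild type and untreated suspensions in parallel. Then determine density-normalized intracellular glycerol in unstressed cultures, using fps1Δ as a positive control. An export defect can raise it severalfold or more. Lastly, remove both GPD1 and GPD2, since either gene alone may sustain lysis, and repeat the original assays.

Retain mutants that digest rapidly, contain normal glycerol and remain sick. Exclude those that digest slowly, accumulate glycerol and recover. Leave mixed cases unlabeled, since remodeling can make true wall mutants resist the enzyme. How often pressure explains these phenotypes is unknown, so check each candidate individually.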